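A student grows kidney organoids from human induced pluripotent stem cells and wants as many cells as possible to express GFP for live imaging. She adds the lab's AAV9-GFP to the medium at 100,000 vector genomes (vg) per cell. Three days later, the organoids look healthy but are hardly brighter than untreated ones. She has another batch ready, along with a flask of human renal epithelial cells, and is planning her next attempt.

In cultured human kidney cells, the capsid can decide whether AAV labels almost everything or almost nothing.

**1. What should she change first?**

She should try AAV6. At her dose, expect it to label most of a renal monolayer by 72 hours, against roughly a tenth for AAV2 and fewer for AAV9, whose reputation comes from animal work. She should add all three to separate wells, with identical cassettes at 100,000 vg per cell, and keep an untreated control.

**2. Why not make smaller organoids or wait longer?**

Those remedies assume poor penetration or slow expression. AAV9 also performs poorly in monolayers, where every cell touches the medium, and three days is enough for AAV6 to light up most of an organoid. Including her flat cultures tests the capsid without a depth barrier.

**3. How will she know it worked?**

Organoid evidence is limited and rests on imaging, so she should measure coverage herself. At 72 hours, she should count GFP-positive live single cells by flow cytometry, gated on the control, and section other organoids to inspect their cores.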